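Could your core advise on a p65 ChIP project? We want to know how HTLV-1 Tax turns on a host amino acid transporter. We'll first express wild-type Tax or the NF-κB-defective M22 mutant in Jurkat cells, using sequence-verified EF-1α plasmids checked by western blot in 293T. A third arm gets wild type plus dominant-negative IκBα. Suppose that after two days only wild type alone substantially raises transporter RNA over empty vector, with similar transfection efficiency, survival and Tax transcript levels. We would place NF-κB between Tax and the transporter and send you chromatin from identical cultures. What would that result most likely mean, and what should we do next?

The inference requires that all three Tax arms contain comparable Tax protein and differ mainly in NF-κB activity. Similar transfection and survival make delivery and toxicity unlikely explanations, while similar Tax transcripts argue against an effect on the EF-1α promoter. Sequencing excludes a cloning error.

None of those checks measures Tax protein in Jurkat. The 293T western shows that the plasmids can make it, but accumulation in that highly permissive line need not carry over to T cells. M22 changes two amino acids and could alter stability as well as signalling. Dominant-negative IκBα appears to answer this objection, since that arm uses wild-type Tax. However, it suppresses a broad host programme for two days, potentially including functions that support Tax translation or stability. If NF-κB activity helps maintain Tax protein in T cells, both negative arms would lose Tax for the same reason, with its RNA unchanged. Their agreement would then provide no independent confirmation, and the transporter could be responding to another Tax activity, such as CREB activation.

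ChIP on identical cultures would not resolve this. Occupancy by p65 should fall in both negative arms under either explanation, and binding near the gene would not establish that it drives transcription.

The result would thus most likely mean that Tax induces the transporter, with the position of NF-κB still unresolved. Loss of Tax protein is a substantial risk, although these data cannot establish it, and labs report mixed results on whether blocking NF-κB depletes Tax. Before sending chromatin, blot Tax in all the Jurkat arms at the two-day harvest, using an antibody that recognises both forms. If levels match, proceed with ChIP. If they are lower in the negative arms, titrate the plasmids to matched protein levels at which wild type still induces the transporter, and proceed only if the difference in transporter RNA survives.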